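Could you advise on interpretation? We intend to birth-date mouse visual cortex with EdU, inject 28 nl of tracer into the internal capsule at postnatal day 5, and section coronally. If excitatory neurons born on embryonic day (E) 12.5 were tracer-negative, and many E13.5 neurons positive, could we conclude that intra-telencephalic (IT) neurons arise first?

You would be reading identity from absent label, and a label with a systematic gap misassigns everyone inside that gap. One mouse lineage marker skips the rear of a hindbrain segment it supposedly covers, so neurons born there seem to originate elsewhere.

Your gap could be a birth date. In somatosensory cortex, small capsule injections favor E13.5 neurons and miss the non-callosal E12.5 cohort; calling those IT can invert the order. I suspect the same in visual cortex.

Look for positive evidence by saturating the corpus callosum at day 5, before transient IT axons withdraw. Start with 0.5% fluorescent cholera toxin B, about 460 nl at each of two sites, and validate placement and filling for your area. Examine the opposite side at day 10, calling E12.5 neurons IT only if they carry that tracer.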